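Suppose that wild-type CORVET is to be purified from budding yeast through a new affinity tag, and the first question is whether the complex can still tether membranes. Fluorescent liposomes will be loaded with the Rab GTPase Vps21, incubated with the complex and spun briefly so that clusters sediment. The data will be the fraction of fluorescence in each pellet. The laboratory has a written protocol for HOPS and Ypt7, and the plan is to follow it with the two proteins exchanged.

The signal in a CORVET tethering assay depends on the membrane as well as on the protein. Yeast CORVET tethers efficiently only when Vps21 liposomes contain plenty of phosphatidylinositol-3-phosphate (PI3P) in a suitable lipid background. HOPS is much less selective, so its low-PI3P recipes can make active CORVET look inactive. Here, a sound tag could take the blame.

1. Prepare lipids containing 10 mol% PI3P. This gives better tethering than 1 or 5 mol%, although it is a working level and not a defined optimum.

2. Supply the remainder, in mol%, as 37.6 dilinoleoyl (18:2/18:2) PC, 18 dilinoleoyl PE, 18 soy PI, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE. Make no substitutions. Even with high PI3P, CORVET fails on a palmitoyl-oleoyl version and on plain dilinoleoyl PC/PE. Which of the extra lipids are essential is unsettled.

3. Form 100 nm liposomes and load one prenylated, GTP-bound Vps21 per 1,000 lipids.

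4. Incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C. Include a control with buffer in place of CORVET and another with liposomes lacking Vps21.

5. Spin, and measure the pelleted fraction. Only signal above both controls counts as Rab-dependent tethering.

6. Before economising on PI3P, compare the lower level with 10 mol% in this background, making up the difference with PC. Use one CORVET preparation, replicates and both controls at each level. Keep the lower level if both tether equally and clearly above controls, and use 10 mol% if it is clearly better. If neither works, check lipid quality, Vps21 loading and the integrity of the complex.

These conditions apply to tethering by wild-type yeast CORVET, and they do not reliably predict behaviour in cells. Judge the tagged preparation on 10 mol% PI3P in the full mixture before changing the tag.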